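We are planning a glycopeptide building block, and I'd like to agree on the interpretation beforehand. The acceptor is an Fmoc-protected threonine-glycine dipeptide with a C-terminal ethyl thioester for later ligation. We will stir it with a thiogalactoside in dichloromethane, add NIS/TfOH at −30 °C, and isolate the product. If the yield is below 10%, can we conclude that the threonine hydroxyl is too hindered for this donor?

Your test assumes that the activator touches only one of the two compounds in the flask, although both carry the kind of atom it attacks. Whenever that is so, a poor yield may reflect a side reaction at the second site, and need say nothing about the bond you meant to make.

Here NIS/TfOH is meant for the thiogalactoside, but also meets your ligation handle. Sugar acceptors with a thioester on a remote linker can give almost no product when premixed like this, probably because the promoter attacks that sulfur too. That rests on limited evidence, and extending it to a peptide thioester is only a suspicion. Still, it would make a usable hydroxyl look unreactive, and you might abandon a good route.

So a low yield would not establish hindrance, because the thioester cannot be assumed to be a spectator. Run the corresponding oxygen ester under your planned conditions. If it couples well, hindrance is not the explanation. Also try the thioester with the promoter consumed beforehand: treat the donor alone at −78 °C with AgOTf (3 equivalents) and p-TolSCl (1.0, with no excess), confirm by TLC that it is gone, then add the dipeptide (0.9) and warm to −20 °C over an hour. If promoter attack is the trouble, and the activated donor survives the wait, the yield should rise. Judge that by isolated product with the right mass and an intact thioester.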